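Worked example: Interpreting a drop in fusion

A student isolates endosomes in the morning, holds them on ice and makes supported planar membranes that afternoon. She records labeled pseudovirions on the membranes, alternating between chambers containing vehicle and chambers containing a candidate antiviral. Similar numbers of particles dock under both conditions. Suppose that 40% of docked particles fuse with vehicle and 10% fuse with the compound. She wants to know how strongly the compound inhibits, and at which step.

A hasty verdict of "damaged membranes" would throw away a sound result. Normal docking with poor fusion does raise that concern when endosomes have been stored at −80 °C, because thawed material can assemble into abnormal membranes that capture particles without letting them fuse. In that case fusion collapses in the vehicle chambers too. This is why endosomes intended for later sessions belong at 4 °C, for no more than two weeks.

Here the endosomes were used on the day of isolation and were never frozen. Neither freezing nor days of aging can explain the difference, and the vehicle chambers confirm that the membranes support fusion. The ordinary calculation therefore applies:

Inhibition = 1 − (treated efficiency / control efficiency) = 1 − (0.10 / 0.40) = 0.75.

The student should report 75% inhibition at this concentration, with no adjustment for storage. Since docking is unchanged, the compound appears to act after attachment. She can go on to a concentration series and to the usual replication with independent isolations.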